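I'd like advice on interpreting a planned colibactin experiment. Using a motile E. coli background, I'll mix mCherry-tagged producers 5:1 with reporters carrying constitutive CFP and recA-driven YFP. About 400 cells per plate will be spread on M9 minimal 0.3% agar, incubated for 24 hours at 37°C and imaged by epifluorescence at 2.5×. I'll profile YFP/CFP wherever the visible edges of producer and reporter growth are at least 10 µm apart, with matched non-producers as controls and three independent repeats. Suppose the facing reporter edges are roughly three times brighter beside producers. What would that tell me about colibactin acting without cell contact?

The difficulty is the combination of motile cells and 0.3% agar. That is swimming agar, in which E. coli moves through the gel and forms diffuse, expanding halos. With 400 founders on a standard plate, neighbours start only a few millimetres apart, roughly, and even on minimal medium cells can cover that distance within 24 hours. Many halos will probably merge.

Where a gap remains, the visible edge only marks where cells become too sparse to detect at 2.5×. A swimming cell can cross 10 µm in about a second, and scattered mCherry producers among the reporters would be easy to miss. They would also be most numerous at the facing edges, exactly where you see induction. Contact and diffusion therefore predict the same pattern. The non-producer control cannot separate them, because those cells would cause no induction even when touching reporters.

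Repeat the experiment on 1.5% agar with a dry surface, ideally using non-motile strains, and inspect the gaps and reporter edges for mCherry cells at single-cell resolution. Separating the strains with a thin, cell-impermeable membrane would provide an independent test.

As planned, the threefold increase would show that producers induce a DNA-damage response in nearby reporters, but it would not establish that colibactin acts without cell contact.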